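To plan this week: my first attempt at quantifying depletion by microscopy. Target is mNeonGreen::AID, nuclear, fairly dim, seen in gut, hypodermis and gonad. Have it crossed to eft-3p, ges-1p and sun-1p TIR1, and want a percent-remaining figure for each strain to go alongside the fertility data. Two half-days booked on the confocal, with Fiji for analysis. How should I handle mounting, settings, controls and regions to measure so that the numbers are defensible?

Use the first session to fix settings and the second to image 15 to 20 staged worms per condition, ideally from independent treatments matching your fertility assay.

- Include each strain with and without auxin, the tag without TIR1 to reveal basal degradation, and untagged driver strains (or N2) for autofluorescence.
- Mount on 3% agarose in 5 mM levamisole, keeping auxin present for treated worms, and image within 15 minutes.
- Use 40x or 63x immersion, 514 nm excitation if available to reduce gut autofluorescence, and identical, unsaturated settings.
- Outline five to ten nearside nuclei per tissue using DIC, so depleted nuclei still count. Measure all three tissues in every strain, avoiding gut granules.
- Check about three distal gonad regions at midplane. In some hands eft-3p also depletes germline protein, which could explain a fertility defect.

Average per worm, subtract the matching background, and divide by the similarly corrected tag without TIR1, since untreated siblings may already be depleted. Report confidence intervals, and call anything indistinguishable from background below detection.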